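A separation reports where things land, so different things that land together tend to be recorded as whichever one was expected. On blots of cells making the enzyme TTLL11, an unidentified modified protein lies between the two tubulins. Measuring the whole region credits its signal to tubulin and makes impaired enzymes look competent.

In test-tube reactions that join the protein LC3B to lipid, a soluble intermediate can match the product's gel mobility. The product band can then appear even when no lipid has been attached.

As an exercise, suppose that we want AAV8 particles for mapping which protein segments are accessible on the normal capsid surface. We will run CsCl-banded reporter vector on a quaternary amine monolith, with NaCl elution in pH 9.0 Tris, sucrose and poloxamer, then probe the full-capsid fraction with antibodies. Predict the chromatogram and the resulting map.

The solution begins with the assumption that one fraction holds one structure. If it holds two, the features of the minority get attributed to the majority. In place of the extra blot band or the intermediate, we have full capsids that expose the normally internal VP1-unique region (VP1u). They survive CsCl, have only slightly more deamidation and possibly transduce less well. Expect essentially one full peak, and a map that may wrongly suggest that normal capsids display some VP1u.

The correction depends on a particular fact about AAV8: these forms largely overlap without magnesium, but 10 mM MgCl₂ resolves the exposed form as a late peak. Use 10 mM in both buffers, because 2 mM is unverified, and run to about 250 mM NaCl. Collect the peaks separately, neutralize promptly and map each one.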